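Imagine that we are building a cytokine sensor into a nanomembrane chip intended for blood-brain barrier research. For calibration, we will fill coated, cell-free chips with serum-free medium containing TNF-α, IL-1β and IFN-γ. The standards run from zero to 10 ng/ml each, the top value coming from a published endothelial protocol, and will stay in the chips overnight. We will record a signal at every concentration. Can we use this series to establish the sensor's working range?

Calibration data arise when a known amount of protein meets a sensing surface and produces a signal. We repeat that across concentrations, and the resulting curve lets us convert later signals back into amounts.

Now, this cytokine mixture does call for care when the chip holds living, iPSC-derived brain endothelium. In static, serum-free culture, at least for one line, an overnight exposure to 25 pg/ml each disrupts most barriers, and 50 to 100 causes cell loss. With those cells, you would titrate from 1 pg/ml and check coverage and permeability first.

But look at what our chips contain. There is a coating, some medium and a sensor. With no endothelium to injure, the concentrations need only suit the instrument.

So we calibrate in the ordinary way. We read replicate blanks and standards, fit signal against concentration, and check the fit with separately prepared samples. Each cytokine also gets a run alone to check cross-reactivity. The working range lies where readings are reliably above background and short of saturation. We go ahead with the full series, including 10 ng/ml.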